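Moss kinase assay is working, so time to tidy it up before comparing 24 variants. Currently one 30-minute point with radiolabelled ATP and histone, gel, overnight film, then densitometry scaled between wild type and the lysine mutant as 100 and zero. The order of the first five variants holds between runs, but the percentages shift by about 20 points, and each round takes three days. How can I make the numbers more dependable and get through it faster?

Swap the gel and film for phosphocellulose paper and scintillation counting, and measure initial rates. Your stable ranking suggests the assay is sound. The drift most likely comes from film's narrow linear range, followed by reactions plateauing before 30 minutes and noise in the two samples that set your scale.

1. Find the linear range once. Sample wild type at 2, 5, 10, 20 and 30 minutes at three enzyme concentrations. Choose conditions where signal tracks both time and enzyme, with under 10% of either substrate consumed. If your present conditions pass, film was probably the culprit.

2. Use one master mix. Reasonable starting values are 100 µM ATP, 10 mM magnesium chloride, 0.5 mg/mL histone and 1 to 2 µCi per 25 µL, at a fixed temperature with staggered starts.

3. Spot 5 µL onto P81 or equivalent paper at three times. Wash four times for five minutes in 75 mM phosphoric acid, dry and count. Pencil-labelled squares can share a beaker, and phosphorus-32 can be counted without scintillant.

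4. Subtract a no-enzyme blank and treat the lysine mutant as a sample, since any residual or contaminating activity currently shifts your zero. Lysine mutants are usually near background but may stay substantially active in a kinase with unusual core motifs, so check yours against a mock purification. Count an unwashed aliquot of mix to convert to pmol per minute per µg, which also corrects for decay.

5. Quantify each full-length kinase band against BSA standards and freeze single-use aliquots, including one wild-type reference batch for every run.

6. Run eight variants plus controls in duplicate per batch, about 66 squares and half a day's work. Three passes through all 24 should take a week or so. Shuffle the groupings, and confirm key differences with independent preparations.

Paper also counts autophosphorylation, so check reactions without histone first. If that signal is substantial, or you have no counter, keep the gel and use a phosphorimager, which is linear over a much wider range and often needs only an hour or two.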